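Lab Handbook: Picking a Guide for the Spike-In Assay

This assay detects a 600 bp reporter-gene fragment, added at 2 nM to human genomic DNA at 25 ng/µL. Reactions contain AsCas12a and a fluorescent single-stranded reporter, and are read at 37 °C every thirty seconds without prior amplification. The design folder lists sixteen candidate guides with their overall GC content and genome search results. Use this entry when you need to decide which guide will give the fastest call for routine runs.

At these concentrations, human DNA outweighs the fragment about thirtyfold, so the enzyme must search mostly through unrelated sequence. Sites with both a PAM and a seed match delay it, and the delay can vary severalfold among guides with the same number of such decoys.

1. Copy the eight PAM-proximal spacer bases from each guide RNA. Using the complementary strand would swap purines and pyrimidines and spoil the ranking.
2. Tabulate purine, GC and uracil fractions for those bases. The overall GC figure in the folder conceals differences between seeds.
3. Shortlist seeds with around five or more purines, then favor low GC. This combination usually keeps most of its speed in background, and it is the main design decision.
4. Set aside pyrimidine-rich seeds, with uracil-rich ones first to go. They are typically the most inhibited, so low GC is helpful mainly when it reflects adenine.
5. Check the shortlist against the genome results for PAM-adjacent matches in abundant repeats, such as Alu elements. Decoy numbers do matter, but sorting on them alone ignores time spent per decoy and can steer you toward GC-rich seeds that are slowed more.
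6. Run each shortlisted guide in triplicate with 2 nM fragment, both in buffer and in 25 ng/µL human DNA. Include no-target wells for each condition. This step is needed because the rules derive from a small set of guides in synthetic random DNA, and promising seeds sometimes disappoint.
7. Subtract the no-target traces and record the time to half of the plateau. Let slow wells finish, because an unfinished curve understates the half-time.
8. Log r = (half-time in human DNA) / (half-time in buffer). This shows how sensitive the guide is to background.
9. Adopt the guide with the shortest half-time in human DNA. Routine samples always contain that DNA, and the order seen in buffer may not survive it.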